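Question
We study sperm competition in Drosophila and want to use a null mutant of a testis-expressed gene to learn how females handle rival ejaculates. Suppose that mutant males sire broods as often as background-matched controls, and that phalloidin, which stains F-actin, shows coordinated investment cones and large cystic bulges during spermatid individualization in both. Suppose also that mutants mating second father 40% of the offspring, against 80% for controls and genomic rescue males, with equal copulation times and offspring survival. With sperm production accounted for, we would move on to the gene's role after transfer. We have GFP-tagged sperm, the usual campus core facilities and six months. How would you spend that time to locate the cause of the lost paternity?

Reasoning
The rescue and matched background tie the lost paternity to your gene, while equal copulation times and offspring survival argue against shortened matings and dying progeny. What remains is whether the sperm go wrong inside the female or were already scarce or defective when they left the male.

Siring a brood cannot separate those possibilities. A male normally transfers several times more sperm than a female stores, so one delivering a fraction of the usual number could be reliably fertile yet poor at displacing a rival's sperm. That alone could turn 80% into 40%, and the rescue would correct it just the same.

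Does the phalloidin close that gap? It shows that the cones assemble and travel together, and the bulges suggest that they collect cytoplasm. But individualization must also leave each spermatid in its own membrane, which an actin stain cannot show. Cones could advance normally while leaving tails that share a membrane or contain damaged axonemes or mitochondrial derivatives. If those sperm were discarded, you would see everything you describe. Sperm production is therefore still an open question, and there is a real risk of mistaking a testis defect for an effect on female handling.

I would spend the first two months comparing mutant, control and rescue males of matched age and mating history. Count GFP sperm in the seminal vesicles and in females frozen immediately after mating, before ejection, using unlabelled first mates. Alongside that, have the electron microscopy core section testes, and score mature cysts blind for how many of the expected 64 tails are intact and separately wrapped. Light microscopy cannot resolve those membranes.

If counts are low or the cysts abnormal, give the remaining four months to that defect, including whether controls depleted by prior matings to a similar ejaculate size lose as much paternity. If both are normal, use those months to follow storage, displacement and ejection. I cannot confidently predict which you will find, but I am confident that the search should start in the male.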